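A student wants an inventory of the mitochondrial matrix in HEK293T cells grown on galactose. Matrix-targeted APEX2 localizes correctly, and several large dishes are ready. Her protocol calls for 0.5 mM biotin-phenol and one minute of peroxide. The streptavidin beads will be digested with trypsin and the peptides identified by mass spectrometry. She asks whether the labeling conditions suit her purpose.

Keep the 0.5 mM biotin-phenol as written. The right conditions follow from which molecule must carry the tag.

APEX2 oxidizes biotin-phenol into short-lived radicals that attach readily to exposed tyrosines on neighboring proteins. They tag RNA much less efficiently. When transcripts are being collected, particularly from scarce cells, the standard dose therefore restricts yield. That is the occasion for 5 mM biotin-aniline, which raises RNA recovery without the off-target capture caused by 5 mM biotin-phenol.

Here the beads go into trypsin, and the signal consists of peptides. Inefficient RNA tagging has no bearing on that signal, and protein labeling is the very purpose for which the customary recipe was developed.

She should incubate with probe for 30 minutes at 37°C, add 1 mM peroxide for one minute, and quench with ascorbate, azide and Trolox. She can then lyse, enrich, wash and digest normally. A parallel sample without peroxide identifies endogenously biotinylated proteins and bead binders, while known matrix and cytosolic proteins let her assess the inventory's specificity.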